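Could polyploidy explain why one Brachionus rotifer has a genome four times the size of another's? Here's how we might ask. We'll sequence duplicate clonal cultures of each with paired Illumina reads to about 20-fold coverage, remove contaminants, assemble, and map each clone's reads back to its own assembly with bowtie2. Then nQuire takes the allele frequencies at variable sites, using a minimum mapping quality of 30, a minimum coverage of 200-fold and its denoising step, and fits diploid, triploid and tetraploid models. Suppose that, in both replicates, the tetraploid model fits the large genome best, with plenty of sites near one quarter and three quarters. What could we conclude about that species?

We first need to ask which sites nQuire is seeing. At about 20-fold coverage, ordinary single-copy sequence will essentially never reach 200-fold. Our threshold therefore selects positions with at least ten times the typical depth, mostly where many repeat copies have collapsed into one assembled sequence. Differences among those copies look like alleles, and a variant carried by a quarter of the copies gives frequencies near one quarter and three quarters even in a diploid.

The mapping quality filter won't protect us, because a repeat assembled only once attracts reads that appear uniquely mapped. Denoising removes diffuse background but leaves such peaks, and both replicates share the same repeats, so their agreement is expected either way.

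To test ploidy, we would mask repeats and analyse single-copy regions at typical depth, ideally sequencing to roughly 50-fold or more, and compare the result with chromosome counts. As it stands, we cannot conclude that the species is tetraploid. The fit describes variation among repeat copies and leaves its ploidy unresolved.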